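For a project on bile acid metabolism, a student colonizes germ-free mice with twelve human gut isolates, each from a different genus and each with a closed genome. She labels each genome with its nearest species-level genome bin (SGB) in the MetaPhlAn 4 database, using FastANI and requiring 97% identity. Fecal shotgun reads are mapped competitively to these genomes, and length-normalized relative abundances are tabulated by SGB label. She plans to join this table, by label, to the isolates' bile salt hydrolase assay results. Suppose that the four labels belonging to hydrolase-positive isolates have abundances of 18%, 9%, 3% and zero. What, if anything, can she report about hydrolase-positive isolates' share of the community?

Joining a functional assay to an abundance table works when each label means the same organism on both sides. In a natural gut community, we would hesitate, because one SGB can contain strains with different hydrolase activities, and an isolate cannot speak for all of them. Here the mice started germ-free, and the strains we assayed are the strains we introduced and mapped against. The SGB label is simply a name for one known genome.

Could two isolates receive the same name and be merged in the join? With twelve different genera and a 97% identity requirement, that is not a realistic concern. Could reads land on the wrong genome? Conserved genes and shared mobile elements may attract a few ambiguous reads, but competitive mapping among complete genomes this far apart leaves little room for substantial misassignment. Closed genomes also give us accurate lengths, so the normalized values estimate shares of genome copies and can be added on their common denominator.

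That leaves the zero. We might suspect a missing database marker if MetaPhlAn had produced the profile, but it only supplied the names. This isolate's own genome was in the mapping reference, so zero means it was not detected in the feces. Any trace below detection would barely move the sum of 18, 9 and 3. And because we are asking about the abundance of isolates that tested positive, we do not need to know how strongly they express the enzyme in the mouse.

She can confidently make the join as planned and report that hydrolase-positive isolates account for about 30% of the fecal community by length-normalized relative abundance. Three of the four contribute 18%, 9% and 3%, and the fourth was not detected.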